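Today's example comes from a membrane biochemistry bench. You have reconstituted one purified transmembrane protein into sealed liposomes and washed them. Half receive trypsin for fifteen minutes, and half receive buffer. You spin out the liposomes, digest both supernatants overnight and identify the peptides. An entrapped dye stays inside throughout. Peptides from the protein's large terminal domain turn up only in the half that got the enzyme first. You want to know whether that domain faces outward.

Before we answer, remember when this comparison can fool us. With live, flagellated bacteria, a soluble exported protein such as FlgM can turn up only in the treated sample, even though the control was digested overnight. Trypsin can alter the release or recovery of exported material, so its appearance there does not establish surface location.

Now, what is in our tube? We have lipid and one purified, membrane-spanning protein. There is no export machinery and no pool of secreted protein, so we can read the experiment in the ordinary way.

Check that the vesicles stayed sealed, which the retained dye supports. Subtract the peptides found in the buffer control. Map those remaining onto the protein, and confirm them in a second preparation. They fall in the terminal domain, so we conclude that this domain is accessible from outside.

That holds for at least some of the molecules, since reconstitution can insert proteins in both orientations. And leave the regions without peptides unassigned, because a tightly folded domain can be exposed and still resist cutting.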